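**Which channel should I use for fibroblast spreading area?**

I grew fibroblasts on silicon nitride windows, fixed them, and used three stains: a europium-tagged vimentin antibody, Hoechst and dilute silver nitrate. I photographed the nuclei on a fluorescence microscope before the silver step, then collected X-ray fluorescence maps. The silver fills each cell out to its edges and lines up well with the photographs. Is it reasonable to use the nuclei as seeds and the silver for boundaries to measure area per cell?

**Best answer:** Yes, go ahead. Silver nitrate becomes a worry after an iridium intercalator, when mixed-metal flakes can appear in both channels and be mistaken for nuclei. Your DNA stain is Hoechst, an organic dye, and none of your three stains contains iridium, so those flakes cannot form.

Segment the aligned Hoechst image to get one seed per nucleus, threshold silver for the cell mask, and run a seeded watershed to separate touching cells. Exclude cells cut by the image border, then multiply each cell's pixel count by the pixel area.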